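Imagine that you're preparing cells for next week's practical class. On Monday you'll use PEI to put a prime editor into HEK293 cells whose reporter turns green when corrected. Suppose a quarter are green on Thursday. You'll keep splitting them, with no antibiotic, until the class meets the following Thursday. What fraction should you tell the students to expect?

Expect considerably less than a quarter. Yes, the edit is inherited, and corrected cells grow perfectly well once sorted and recovered. But in unselected HEK293 cultures their share slips after day three, especially with PEI. A gentler reagent, say Lipofectamine LTX, limits the slide.

With weeks to spare, you could integrate a selectable editor instead. Give it CAG rather than CMV, and check that it's expressed before you blame the guide for few green cells.

For next week, ditch the PEI and count green cells on the morning of the class.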